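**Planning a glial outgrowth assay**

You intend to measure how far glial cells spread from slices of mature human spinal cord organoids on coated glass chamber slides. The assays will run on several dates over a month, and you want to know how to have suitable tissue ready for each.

Mature brain organoid slices attach to coated glass when freshly cut, but fail after days or weeks of floating. This is known from microfluidic chips and is unconfirmed for spinal organoids, but avoid building your assay on a floating stock, even to limit necrosis. Hold the organoids intact. On each plating date, cut 200–250 µm slices, rest them for 1–3 hours in the incubator, and plate. In cortical tissue, a dead centre tends to drop out and the remaining ring still sprouts, so accept some necrosis here and keep any living rings.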